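Is a familiar host really a blank background? E. coli K-12 makes no O-antigen surface sugar, so it seems ideal for attaching foreign sugars to proteins. Its leftover O-antigen genes can nevertheless leave most of the protein unmodified, possibly by diverting precursors. What a stock already contains can shape the result.

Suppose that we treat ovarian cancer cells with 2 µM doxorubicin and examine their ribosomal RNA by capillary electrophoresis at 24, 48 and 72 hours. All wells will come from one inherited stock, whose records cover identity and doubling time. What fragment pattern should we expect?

This plan also trusts a stock beyond what was checked, so anything living or working inside it could be mistaken for the treatment's effect.

| Part | Sugar attachment | RNA assay |
|---|---|---|
| Trusted background | K-12 | Inherited line |
| Overlooked resident | Leftover genes | Possibly Mycoplasma |
| False conclusion | The pathway is poor | The drug causes precise cleavage |
| Repair | Delete the genes | Replace or cure the cells |

Expect diffuse fragments between 28S and 18S and below 18S if the cells are clean. Infection can replace that real response with a few reproducible bands. Apoptosis can also give bands, so shape alone settles nothing. If they appear, test the cultures used for Mycoplasma by PCR before proposing a mechanism. After a positive test, repeat with clean or cured and retested cells, and pursue only bands that persist.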